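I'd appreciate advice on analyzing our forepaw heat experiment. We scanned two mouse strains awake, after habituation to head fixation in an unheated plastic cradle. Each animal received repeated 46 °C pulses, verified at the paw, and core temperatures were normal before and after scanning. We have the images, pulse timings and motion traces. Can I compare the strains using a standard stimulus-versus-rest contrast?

Yes, the standard contrast suits this experiment.

The rest period becomes thermally suspect when an anesthetized mouse is kept warm by a heated floor alone. The whole heat deficit then passes through a small area of belly skin, which can become hot enough to drive nociceptors while core temperature looks normal. Your mice were awake and maintaining their own temperature in an unheated cradle. There was no heater to create a hot patch, so you have no need to map contact temperatures or add a warming caveat.

1. Correct for motion and register the images to a common template.
2. Model the pulses with a hemodynamic response suitable for mice. Include motion regressors and censor badly displaced volumes, using the same rule for both strains.
3. Estimate stimulus minus rest for each animal.
4. Compare those estimates between strains, with the mouse as the unit of analysis and correction for multiple comparisons.

Report movement by strain as you normally would, since awake animals may flinch in time with the pulses.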